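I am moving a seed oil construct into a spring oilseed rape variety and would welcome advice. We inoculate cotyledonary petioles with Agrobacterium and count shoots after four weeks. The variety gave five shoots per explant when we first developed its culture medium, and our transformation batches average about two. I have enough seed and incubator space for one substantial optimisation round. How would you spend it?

A drop of that size could come from infection itself, so further polishing the medium on uninfected petioles is unlikely to solve it. I would chiefly test conditioning the seedlings with tenoxicam, which damps plant defences. In Chinese cabbage, exposure during germination lifts subsequent shoot yield by something over a third, while exposure with the bacteria or afterwards is ineffective. It does not work in every Brassica, so treat it as a candidate for your crop.

1. Give your main group 50 µM tenoxicam in the germination medium only.
2. Give two other groups that dose only at co-cultivation or only at shoot induction, since the timing is unconfirmed in rape.
3. Include matching solvent controls and uninfected petioles, aiming for three replicates of 50 explants each.
4. Separately, plate inoculated petioles on your present NAA concentration and several higher ones without altering cytokinin. Infected tissue can need more auxin.
5. After 25–30 days, divide shoots by explants for each group.

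Adopt whatever reproducibly beats the infected control, and genotype the shoots to confirm that you also recover more transformants.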